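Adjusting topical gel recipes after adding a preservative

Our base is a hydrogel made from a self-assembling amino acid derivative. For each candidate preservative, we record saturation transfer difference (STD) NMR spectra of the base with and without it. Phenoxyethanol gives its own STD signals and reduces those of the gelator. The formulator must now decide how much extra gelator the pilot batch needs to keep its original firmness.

1. Add nothing yet. Fibres have no fixed site count, so the preservative may be joining them. Gelator STD can drop whether firmness rises, holds or falls.
2. Measure dissolved gelator by quantitative proton NMR at matched total gelator, because this reveals any loss of solid.
3. Record wet-gel carbon-13 cross-polarisation magic angle spinning spectra, because broad preservative peaks support incorporation.
4. Consider extra gelator if more has dissolved. Incorporation with more solid gelator may already mean a firmer product.
5. Set the amount by rheology, since spectra only suggest the direction.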